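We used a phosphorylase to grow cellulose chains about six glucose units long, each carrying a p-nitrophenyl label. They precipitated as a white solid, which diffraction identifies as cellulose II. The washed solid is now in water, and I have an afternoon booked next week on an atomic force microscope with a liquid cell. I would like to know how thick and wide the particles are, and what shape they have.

The tip records particles bound to a support, so both shape the image. Upright chains give a thickness near 0.5 nm × 6, plus the label. That height barely constrains the outline: graphite gives soft, round, poorly tracked features almost as tall as the rigid sheets on mica. Therefore, use freshly cleaved mica. Spread 60 µL at 4 mg/mL over 1 cm², air-dry for 16 hours, rinse, and tap gently in 50 mM sodium acetate, pH 5.0. Report dimensions as mica-bound, dried and rehydrated. Evidence is limited, and dilute, never-dried deposition is untested.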